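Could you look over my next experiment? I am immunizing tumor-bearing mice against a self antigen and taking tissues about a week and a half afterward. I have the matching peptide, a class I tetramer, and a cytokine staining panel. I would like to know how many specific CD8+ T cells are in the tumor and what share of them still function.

A freshly primed, self-reactive T cell in a tumor can fail to bind tetramer and still make IFN-γ when flooded with peptide. Stable binding probably demands more receptor density or affinity than triggering does. Dividing cytokine-positive by tetramer-positive cells could therefore make an impaired population look fully functional, so I would replace that share with two measurements.

For abundance, halve each perfused tumor and its matched blood. Stain one half with tetramer, unstimulated. Give the other about 1 µg/mL peptide for five hours, with brefeldin A for the last four. Gate generously, because responders lose CD3 and CD8. Subtract background, show both percentages, and divide tetramer by IFN-γ. A ratio near one in blood that drops below one in tumor points to missed cells.

For function, titrate peptide tenfold, normalizing each curve to its top dose once you see a plateau. Look for weaker middle-dose responses than in spleen, and for less IFN-γ, TNF-α, and CD107a among responders.

This pattern rests on limited evidence, so let your paired samples establish its direction. Neither count is a true total.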